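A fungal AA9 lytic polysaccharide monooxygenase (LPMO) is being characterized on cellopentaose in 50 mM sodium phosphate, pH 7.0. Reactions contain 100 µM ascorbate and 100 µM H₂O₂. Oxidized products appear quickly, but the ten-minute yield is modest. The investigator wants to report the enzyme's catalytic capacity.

The detail that matters is the phosphate. In some LPMOs it slows copper reduction about tenfold and hastens inactivation. Initial rates can look normal because one reduction supports roughly twenty cleavages, so slow reduction costs product only when re-reduction becomes limiting. Evidence covers few enzymes, so test yours against MOPS at matched pH and temperature. Compare reduction by anaerobic stopped-flow fluorescence, initial rate from early slopes, and lifetime from complete progress curves. If a curve flattens with peroxide remaining, add fresh enzyme; renewed consumption indicates inactivation. Report each result separately, naming the buffer.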